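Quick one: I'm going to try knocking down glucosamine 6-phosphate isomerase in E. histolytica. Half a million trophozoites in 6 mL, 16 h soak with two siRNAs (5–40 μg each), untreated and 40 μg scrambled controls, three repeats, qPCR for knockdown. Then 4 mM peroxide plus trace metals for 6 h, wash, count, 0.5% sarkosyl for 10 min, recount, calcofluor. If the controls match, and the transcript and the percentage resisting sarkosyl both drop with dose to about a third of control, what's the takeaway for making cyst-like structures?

A toxic soak could also give a dose-dependent drop, but then 40 μg of scrambled RNA should lower the yield too, and yours would match untreated. You're also scoring resistance against the cells counted just before sarkosyl, so simply losing amoebae earlier wouldn't lower the percentage. With two siRNAs reducing transcript and resistance together, general toxicity is a poor explanation. The biology fits as well, since this enzyme can supply glucosamine 6-phosphate for wall chitin, and I'd expect fewer calcofluor-positive cells.

The takeaway is that E. histolytica needs normal levels of the isomerase to form detergent-resistant, cyst-like structures efficiently under peroxide stress, with knockdown cutting their formation by about two thirds.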